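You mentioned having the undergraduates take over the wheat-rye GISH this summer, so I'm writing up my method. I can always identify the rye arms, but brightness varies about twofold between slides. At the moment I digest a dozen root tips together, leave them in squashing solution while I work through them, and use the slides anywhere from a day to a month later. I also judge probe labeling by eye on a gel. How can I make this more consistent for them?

I'd first standardize the time in squashing solution. Assuming it is 45% acetic acid, your last tip gets much more acid than your first, and long exposure damages the target DNA. Hold the digested tips in cold buffer and give each the same two or three minutes in acid just before squashing. Beginners will be slower, so have them digest only three or four at once.

I'd also write in these steps:

- Dry slides overnight, then use them or store them at −20 °C in a sealed box with desiccant. Let the box warm before opening to avoid condensation.
- Label enough probe for the summer from a measured amount of rye DNA, and freeze aliquots. The gel confirms size, ideally about 200 to 500 bp, but says little about incorporation, so test each batch against the previous one. Keep the wheat blocking ratio fixed.
- Screen slides under phase contrast and reject those with cytoplasm over the chromosomes. Photographs of good and bad examples will help.
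- Include a slide from a proven batch in every run, imaged at a fixed exposure. If that is also dim, suspect the probe or hybridization.

Twofold variation is ordinary for GISH, so make clearly identifiable rye arms the pass criterion. Have one student try the draft while you watch, to catch the steps you do without thinking.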